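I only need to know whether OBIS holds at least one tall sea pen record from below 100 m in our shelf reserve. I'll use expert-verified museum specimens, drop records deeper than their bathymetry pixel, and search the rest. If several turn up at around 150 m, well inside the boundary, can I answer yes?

Misidentification is the usual worry, but your specimens have been verified.

Your filter does put a sharp limit where genuine observations lie, and small errors can then remove good data. In pooled shelf records it can discard about half of those with a depth, against roughly 0.3% for a coarse contour check, and leave few benthic ones. That is probably because bottom samples sit at the limit. Results vary between labs, so anyone estimating coverage should measure both losses separately.

To mislead you, though, the loss would have to affect a count, a proportion or a claim of absence. You are asking whether one record exists. Deletion can't create a record, and restoring every rejected sea pen would leave your answer unchanged. Run the filter as planned, answer yes, and cite the surviving specimens.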